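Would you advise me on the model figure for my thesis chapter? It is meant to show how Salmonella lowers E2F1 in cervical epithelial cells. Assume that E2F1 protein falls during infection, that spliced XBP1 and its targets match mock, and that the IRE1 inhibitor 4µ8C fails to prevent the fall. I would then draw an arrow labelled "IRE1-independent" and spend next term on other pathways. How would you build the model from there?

Leave that label off for now. In epithelial cells infected with Salmonella, IRE1 can be phosphorylated and lower E2F1 through JNK without any need for XBP1 splicing. Your transcripts report splicing and 4µ8C blocks the RNase, so all your supposed results are compatible with that route. Results on this differ between laboratories, which is why you should test it before drawing either version.

First, blot for phospho-IRE1 and total IRE1 in infected and mock cells at about 1, 4, 8 and 20 hours. Run three independent experiments with a tunicamycin control, and assess the ratio apart from splicing.

If phosphorylation rises, transfect 5 nM pooled IRE1 siRNAs 48 hours before infection. Check that the band weakens, then measure phospho-JNK and E2F1. You can also try the kinase inhibitor KIRA6 at 0.5 µM for 24 hours before and during infection, but it reduces infection too, so interpret it together with the knockdown.

If an effective knockdown leaves E2F1 loss intact, turn to other pathways. If it blunts JNK phosphorylation and preserves E2F1, draw the arrow through IRE1 and mark splicing as unchanged.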